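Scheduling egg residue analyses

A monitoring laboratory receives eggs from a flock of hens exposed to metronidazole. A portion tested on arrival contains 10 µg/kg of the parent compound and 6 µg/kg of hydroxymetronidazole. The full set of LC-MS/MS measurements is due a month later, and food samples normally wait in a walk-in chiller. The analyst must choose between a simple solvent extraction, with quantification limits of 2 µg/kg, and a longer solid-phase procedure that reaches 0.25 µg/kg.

A method must suit the concentration present on the day of analysis. These residues decline substantially at 4 °C, whereas both remain stable for a month at −20 °C. The best course is therefore to homogenise the eggs and freeze single-use aliquots on arrival. The simple extraction is then adequate.

Where a month of chilling cannot be avoided, estimate the remainder as follows.

Metronidazole remaining = starting concentration × 0.40

Hydroxymetronidazole remaining = starting concentration × 0.25

Here the estimates are 4 and 1.5 µg/kg. The metabolite has slipped beneath the simple method's limit, so the solid-phase procedure is needed, with matrix-matched standards spanning perhaps 0.5 to 15 µg/kg within its validated range. Internal standards offer no remedy, as they track losses only from the moment they are added.

The factors are approximate and rest on sparse data. Verify them early by assaying stored replicates against fresh standards and dividing by the arrival result. Report concentrations as measured, together with the time and temperature of storage.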